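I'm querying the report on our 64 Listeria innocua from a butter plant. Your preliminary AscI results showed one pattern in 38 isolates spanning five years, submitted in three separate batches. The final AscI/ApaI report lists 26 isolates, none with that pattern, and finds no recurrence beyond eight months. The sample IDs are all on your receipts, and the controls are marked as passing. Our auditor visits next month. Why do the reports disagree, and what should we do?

The likeliest explanation is that the 38 isolates sharing the AscI pattern gave no usable ApaI pattern, and our final analysis dropped anything lacking both results. Indeed, 64 minus 38 is exactly the 26 reported. Please don't rely on the finding of no recurrence beyond eight months. The preliminary result points to a strain persisting, or being repeatedly reintroduced, over five years.

Some L. innocua clones give clear AscI patterns but won't type with ApaI, possibly because of DNA methylation, so a whole lineage can fail while the controls pass. That fits one type vanishing across three batches better than random technical failure does. Alternatively, their ApaI results were never linked in our database, or the identical isolates were wrongly removed as duplicates.

The original ApaI images and analysis records should settle it quickly. Uncut DNA near the top of those lanes means digestion failed, while normal patterns mean a data handling error that we can correct without new gels. If they are uncut, we should digest fresh plugs of a few from each batch with AscI and ApaI in parallel, alongside a control known to cut with ApaI. If the control works and they again cut only with AscI, we should stop repeating and report the group by its AscI pattern plus "ApaI non-typeable". Shared failure doesn't prove they are one strain, so we could then compare them using SmaI or sequencing. Sequencing six to ten spread across the five years would give the strongest evidence of relatedness, and should start now to be ready for the audit.

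Please ask us in writing for a corrected report by an agreed date before the visit. It should include all 64 isolates, reassess persistence from the AscI patterns, mark conclusions resting on one enzyme and explain the omission. Meanwhile, map the 38 by location and date, then swab and deep clean the recurring sites. L. innocua is generally nonpathogenic, but it marks places where L. monocytogenes could live, so test for both. Show the auditor both reports, this query and your corrective actions, even if confirmation is still pending.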